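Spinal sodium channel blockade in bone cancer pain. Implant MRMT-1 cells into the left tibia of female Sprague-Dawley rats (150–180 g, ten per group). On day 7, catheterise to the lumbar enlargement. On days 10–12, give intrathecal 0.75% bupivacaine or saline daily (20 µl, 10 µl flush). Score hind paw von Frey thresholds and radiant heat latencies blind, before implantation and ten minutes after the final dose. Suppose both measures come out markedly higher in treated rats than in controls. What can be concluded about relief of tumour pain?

Both measurements require a rat to detect a stimulus and then lift its paw, so the interpretation depends on what else is blocked at the time of testing. Twenty microlitres of 0.75% bupivacaine delivers 150 µg directly to the lumbar cord and roots. In a rat of this size, that is a spinal anaesthetic dose. Bupivacaine blocks sodium channels in motor as well as sensory fibres, acts within minutes and typically weakens or paralyses the hind limbs for roughly tens of minutes. Testing at ten minutes falls within that window.

Motor block alone could push both measures to their cut-offs, so it is large enough to explain the entire result. Saline controls do not account for it, and flaccid hind limbs would also reveal the treatment to the scorer.

Even with some movement preserved, ordinary sensory block would raise thresholds in a rat with no tumour. Numbness of the paw says little about reversal of tumour-induced sensitisation or ongoing bone pain. Values above the pre-implantation baseline, or similar rises in the right paw, would point to this general block. The two earlier doses do not help, because the only measurement after implantation is made under the acute effect of the third.

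The result would therefore show suppression of withdrawal responses, most likely through spinal anaesthesia, and would not establish relief of tumour pain. A useful design would confirm hypersensitivity after catheter placement and before dosing, then test both paws once stepping, grip or rotarod performance has returned to normal, including before each daily dose and a day after the last. Alternatively, a lower dose could be used if shown to spare motor function and normal thresholds in sham rats. Reduced hypersensitivity and improved weight bearing on the tumour limb under those conditions would support pain relief.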